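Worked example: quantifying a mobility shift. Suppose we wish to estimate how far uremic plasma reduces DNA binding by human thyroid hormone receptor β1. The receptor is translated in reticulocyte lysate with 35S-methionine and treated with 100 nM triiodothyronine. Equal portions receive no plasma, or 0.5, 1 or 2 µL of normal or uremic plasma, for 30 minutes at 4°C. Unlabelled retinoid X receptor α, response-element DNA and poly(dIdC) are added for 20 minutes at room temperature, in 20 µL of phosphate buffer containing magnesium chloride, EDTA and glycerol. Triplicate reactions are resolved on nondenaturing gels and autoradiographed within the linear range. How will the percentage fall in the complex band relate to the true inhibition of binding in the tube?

Let's follow the label. The sulfur-35 is in the receptor, so the complex band counts receptor molecules travelling with retinoid X receptor and DNA. Every tube starts with the same amount, and the exposure is linear. We can therefore write band intensity as the amount of complex in the tube, times the fraction surviving electrophoresis, times a detection constant.

Could the gel distort the comparison? Some complex will dissociate during the run, but if the same fraction survives in each lane, that loss cancels in a ratio. To mislead us, uremic plasma would have to change survival in the gel substantially more than normal plasma does. Plasma makes up at most a tenth of the reaction, and matched volumes bring broadly similar salt and protein loads. Small inhibitors could separate from the receptor during the run, but the free binding partners are separating too, which limits new complex formation. We would expect only a modest error.

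Next we might ask whether proteases in uremic plasma destroy the receptor and mimic inhibition. Explaining a halved band would require them to inactivate about half the receptor in 30 minutes at 4°C and 20 minutes at room temperature. Plasma, including uremic plasma, carries a large excess of protease inhibitors such as alpha-1-antitrypsin and alpha-2-macroglobulin, and the lysate supplies abundant competing protein. That much digestion is unlikely, and an aliquot on an SDS gel would readily confirm that the labelled receptor is intact.

So the percentage fall should approximately equal the true percentage reduction in complex in the tube. After background subtraction, we calculate uremia-specific inhibition as 100 × (1 − uremic band/normal band) at each matched volume, using the no-plasma lane to show what normal plasma does by itself. A band at 40% of its matched control means about 60% inhibition under these binding conditions.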